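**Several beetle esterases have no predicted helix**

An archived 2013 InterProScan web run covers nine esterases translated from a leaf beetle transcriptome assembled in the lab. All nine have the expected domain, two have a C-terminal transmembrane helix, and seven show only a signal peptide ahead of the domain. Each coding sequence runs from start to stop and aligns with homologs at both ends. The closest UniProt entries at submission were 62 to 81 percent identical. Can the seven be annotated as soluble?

Yes, annotate them as "predicted soluble".

Missing helices in web results of that period are suspect when the query was identical to a UniProt entry. The service could return domains for such a sequence while silently leaving out transmembrane predictions, reportedly for licensing reasons. It probably served stored matches that excluded TMHMM. Those cases need a direct predictor run or a fresh calculation, which a single changed residue was enough to trigger.

These esterases were at most 81 percent identical to anything in UniProt, so there was no exact match to retrieve. They were calculated afresh, and the helices reported for two of them show that transmembrane prediction was operating in this run. Their complete ends also dispose of the other common worry, an anchor lost through truncation.

Read the output in the ordinary way. Record the two proteins with a helix beyond the catalytic domain as predicted membrane-anchored. Record the other seven as predicted soluble and probably secreted, since a cleaved signal peptide leaves no anchor. No altered copies or repeat submissions are needed.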